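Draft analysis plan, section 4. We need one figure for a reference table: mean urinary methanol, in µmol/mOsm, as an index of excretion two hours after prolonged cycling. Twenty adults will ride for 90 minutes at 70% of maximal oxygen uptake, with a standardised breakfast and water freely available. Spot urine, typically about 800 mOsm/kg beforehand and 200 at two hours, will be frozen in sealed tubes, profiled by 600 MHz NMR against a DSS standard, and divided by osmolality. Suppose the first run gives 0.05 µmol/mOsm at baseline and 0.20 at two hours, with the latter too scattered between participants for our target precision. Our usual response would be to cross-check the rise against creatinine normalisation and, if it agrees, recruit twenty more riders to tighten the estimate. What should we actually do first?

The baseline and recovery samples differ fourfold in osmolality, and the reported rise is also fourfold. Using the typical values, 0.05 µmol/mOsm multiplied by 800 mOsm/kg gives 40 µmol/kg, and 0.20 multiplied by 200 also gives 40 µmol/kg. Methanol concentration may therefore not have changed at all.

Analytical explanations look weaker. Sealed, frozen tubes limit evaporation, and both time points receive the same handling. Protein binding can distort the DSS signal, but substantial binding is unlikely in dilute urine from healthy riders. Breakfast could supply methanol from fruit or pectin, but no extra source is needed to explain an unchanged concentration.

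What matters is whether dividing by osmolality suits this compound. That correction assumes that additional water dilutes the analyte along with the other solutes. Methanol is small, uncharged and crosses membranes readily, so its urinary concentration tends to follow that in body water whether the urine is concentrated or dilute. Dividing a nearly constant concentration by a falling osmolality then creates a rise, and free drinking could create the scatter by leaving riders with very different denominators. The amount excreted per hour may really increase with urine flow, but that would largely reflect water handling and would not be a characteristic value for cycling.

Creatinine offers no independent confirmation, because it is diluted by the same water and would be expected to show a similar rise. Twenty more riders would narrow the interval around a mean that still depended on how much they chose to drink.

Dilution is very likely the main explanation, although products of group averages cannot establish it for individuals. The first step is therefore to hold recruitment and the table entry, recover each rider's unnormalised methanol concentration from the existing spectra, and plot the paired values against osmolality. If concentration stays roughly steady while the ratio tracks the reciprocal of osmolality, abandon the µmol/mOsm figure and report concentration, labelled as such. Should the table require excretion itself, that will need timed urine volumes under a specified water intake.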